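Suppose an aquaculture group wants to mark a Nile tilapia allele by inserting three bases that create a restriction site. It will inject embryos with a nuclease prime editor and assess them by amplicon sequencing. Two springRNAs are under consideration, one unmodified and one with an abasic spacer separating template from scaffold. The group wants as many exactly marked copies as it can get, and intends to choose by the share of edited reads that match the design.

**1. Imagine that, per 1,000 reads, the unmodified guide gave 300 edited reads and the spacer guide gave 150, with 30 exact reads in each case. Would the spacer have helped?**

It would not have advanced the group's aim. Precision, or exact reads over edited reads, would go from 10% to 20%. Yield, or exact reads over all reads, would be 3% for both. The intended score would announce a twofold improvement with no additional marked copies. This is a practical concern, because in zebrafish embryos the spacer curbs scaffold insertions but brings no discernible gain in exact ones. Reads carrying scaffold should be excluded from any prediction of usable edits.

**2. Which other design deserves a place, and how should it be built?**

The group should include a pegRNA with a short homology arm. In zebrafish this multiplies exact insertions several times relative to a springRNA, presumably by annealing to the target and defining the insert's second junction. Choosing only between two springRNAs passes up that opportunity.

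A workable design has a primer-binding site of 10–13 nt, the three new bases and an arm of 13–14 nt. The extension should stay compact, as stretching the arm to roughly 35 nt along with a slightly longer site can lower yield. Editor mRNA is a sensible starting form, since for three-base inserts in zebrafish it roughly matches ribonucleoprotein in yield and causes fewer indels.

**3. How should the group reach its decision in tilapia?**

The change of species turns both zebrafish outcomes into predictions to check. The group should inject the pegRNA and the two matched springRNAs under the same conditions, then sequence about ten embryos per guide, one sample per embryo. It should calculate exact reads over all reads for each, compare the groups, and adopt the guide that leads on that measure.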